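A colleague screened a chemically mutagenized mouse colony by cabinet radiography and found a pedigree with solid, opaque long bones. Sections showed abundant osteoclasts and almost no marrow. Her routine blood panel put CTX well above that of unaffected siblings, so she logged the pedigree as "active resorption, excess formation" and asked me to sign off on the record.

Serum CTX sums collagen breakdown across the skeleton, so it can be high even when each osteoclast barely works, probably because there are so many. Dividing by TRAcP 5b is unsafe, since the same defect may impair TRAP secretion. Before I sign, she should grow osteoclasts on bone slices from affected and unaffected siblings, using spleens because the marrow is filled. She should then divide resorbed area by osteoclast count for each mouse. If the confidence interval for the affected/unaffected ratio falls below a margin preset from control variability, resorption is defective.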